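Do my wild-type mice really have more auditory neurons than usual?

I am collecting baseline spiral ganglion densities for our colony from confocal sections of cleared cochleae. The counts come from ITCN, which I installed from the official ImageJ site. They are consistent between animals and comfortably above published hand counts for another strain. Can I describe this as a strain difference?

Best answer: You could be crediting the strain with neurons that the software invented. That download reportedly has no threshold control and runs at 0.0, which can add roughly 60% to a manual count. Switch to the other version of ITCN, from UC Santa Barbara, and repeat the analysis at threshold 0.1. Multiplying old counts by 0.63 is only a tentative guinea pig rule. For mice, hand-count matching areas blind in all turns and use the manual-to-automated ratio as your multiplier. Then see whether any difference remains.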